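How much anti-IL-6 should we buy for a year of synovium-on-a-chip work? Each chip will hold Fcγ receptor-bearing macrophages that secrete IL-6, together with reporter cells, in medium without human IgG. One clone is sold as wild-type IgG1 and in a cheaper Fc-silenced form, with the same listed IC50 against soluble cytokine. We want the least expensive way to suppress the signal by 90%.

Most people would scale up the listed IC50. Yet that number arises without producers present. Anti-IL-23 formats that tie when premixed differ roughly tenfold, favoring wild type, beside CD64-positive THP-1 producers. Soluble equality therefore cannot guarantee equal doses, and IL-6 might show a similar split. Since either IC50 could shift, each dose needs measuring.

Titrate both formats, with an isotype control, on chips and premixed with conditioned medium. Then calculate cost = on-chip IC90 × total medium volume × price per unit mass. If they separate only on chips, let those curves decide. Buy pilot vials first.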